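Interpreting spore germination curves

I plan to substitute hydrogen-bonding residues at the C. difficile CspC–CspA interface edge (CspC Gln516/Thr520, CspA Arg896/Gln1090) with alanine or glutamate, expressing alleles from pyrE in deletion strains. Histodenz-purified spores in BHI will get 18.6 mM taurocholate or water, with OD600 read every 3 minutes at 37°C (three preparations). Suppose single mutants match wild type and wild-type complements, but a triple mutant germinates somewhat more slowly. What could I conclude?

A spore's response depends first on what its mother cell supplied. CspA is made as part of CspBA, and CspC needs it for normal accumulation in spores, so a damaged interface could leave less sensor in place. The substitutions would have to impair folding or association enough to make that supply limiting. Changing a few polar residues at the edge leaves the buried core intact, and normal germination of the single mutants suggests that those positions are tolerant. Major depletion is therefore unlikely, although a partial reduction in the triple mutant cannot be excluded from curves alone.

The spore then passes through washing, Histodenz and storage. Without germinant it should remain dormant with its Csp proteins in place, and phase-bright spores with flat water controls would confirm that it reaches the assay in the intended state.

On transfer, it meets about 1% taurocholate together with abundant co-germinants in BHI. Within minutes, CspB activates SleC, the cortex is degraded, and the core releases dipicolinic acid and takes up water, lowering OD600. Three-minute readings can resolve a delay of several minutes, provided germinant additions are synchronised. However, this is a strong stimulus, so a spore with severalfold altered sensitivity could still respond at a normal rate. That limits what the single mutants can show, but does not explain away the slower triple mutant.

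The reasonable conclusion is that the tested residues are individually dispensable under these conditions, while the three substitutions together modestly impair germination, consistent with partly redundant contacts at a robust interface. The comparison should be with the wild-type complement in the same deletion background. The curves do not establish that the heterodimer has come apart or that those hydrogen bonds transmit the signal, particularly since glutamate also introduces charge. A spore immunoblot for CspC, CspA and CspB, expected to be near normal, would support a functional defect, and a taurocholate titration would reveal any subtler effects in the single mutants.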